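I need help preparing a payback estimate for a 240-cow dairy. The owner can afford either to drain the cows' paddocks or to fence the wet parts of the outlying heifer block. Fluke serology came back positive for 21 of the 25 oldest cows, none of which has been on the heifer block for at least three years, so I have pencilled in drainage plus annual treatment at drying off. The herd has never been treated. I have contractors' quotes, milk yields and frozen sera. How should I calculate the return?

The return depends mainly on whether the cows' paddocks cause new infections, and your results do not yet show that. Cattle lose most flukes within two years, but the remainder can apparently keep a large share of untreated cows seropositive for longer. Three years away from the heifer block does not rule it out, so you could pay for drainage and prevent nothing. Work in this order.

1. Trace each age group's grazing, including where cows spend their dry periods.

2. Get numbers for the frozen sera. S/P% is 100 times the sample's corrected optical density divided by that of the positive control. Before turnout, sample second-season heifers and first-lactation cows alongside the oldest group.

3. Run coproantigen tests or egg counts on the cows and chart everything against age. Antibodies tapering to low or moderate levels, with few eggs, suggest infection carried from youth. High levels throughout, strong antigen signals and several shedders suggest continuing exposure. A faecal positive alone cannot date infection.

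4. Hold off on the drainage contract for one season and follow seronegative cows on those paddocks. The age patterns have thin supporting evidence and no validated threshold, so this check matters most. Retest blood at housing and faeces in winter or spring, since antibodies take two to four weeks to appear, coproantigen six to eight, and eggs longer. Count conversions against the paddocks only if other exposures are excluded.

5. Cost the option the results support. If only heifers acquire fluke, budget for fencing and heifer treatment, and credit drainage with little fluke benefit. If adults acquire it too, compare both projects and include cow treatment and any discarded milk.

6. Calculate payback in years as capital cost ÷ (annual losses avoided − added annual costs). Count only losses from infections that the project would prevent, and try a range of values.

Afterwards, watch the bulk milk antibody trend and reassess following very wet years.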